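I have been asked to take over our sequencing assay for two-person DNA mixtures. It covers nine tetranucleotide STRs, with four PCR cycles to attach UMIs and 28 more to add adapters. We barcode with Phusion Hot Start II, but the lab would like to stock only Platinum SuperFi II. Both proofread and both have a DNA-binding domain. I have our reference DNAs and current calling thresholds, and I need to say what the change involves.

Stutter comes from strand slippage, which neither shared feature reliably predicts. I should provisionally expect SuperFi II to double it. Those four cycles can matter more than the adapter PCR, even in raw reads, and consensus preserves the gap because early errors can take over UMI families. The evidence is narrow, so I will barcode the same single-source references with each enzyme, keeping the adapter enzyme fixed. At each locus, I will divide reads one repeat short by all assigned reads, before and after consensus, and reset our thresholds if we switch.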